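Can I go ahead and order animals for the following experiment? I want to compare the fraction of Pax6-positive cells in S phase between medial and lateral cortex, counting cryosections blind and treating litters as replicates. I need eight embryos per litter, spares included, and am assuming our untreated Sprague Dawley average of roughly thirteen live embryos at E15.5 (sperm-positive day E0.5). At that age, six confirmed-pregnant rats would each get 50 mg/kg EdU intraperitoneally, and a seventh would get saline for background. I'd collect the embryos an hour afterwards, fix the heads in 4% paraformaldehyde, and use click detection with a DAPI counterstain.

Thirteen live embryos is an average from untreated rats, so I first want to know whether it applies to dams given EdU. The analogue can damage DNA and kill cells over subsequent cycles, which would matter with early dosing or a long chase. Here, litter size is established well before the injection, and collection follows an hour later. There is no realistic opportunity for treatment to reduce the count. An occasional litter will naturally be small, but the requirement of eight is five below the average and already includes spares, and the dams are confirmed pregnant.

Next I wonder whether clean staining could still give a misleading regional difference. A dose of 50 mg/kg is conventional, EdU crosses the placenta, and an hour is enough to label replicating cortical cells. A few will move into G2 during that time, but too few should divide to distort the fraction appreciably. Differences in delivery between dams or uterine positions affect both regions of each embryo together, and the saline litter establishes background.

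Pax6 itself is graded, with stronger expression laterally, so losing dim medial cells from the denominator is the most plausible route to bias. However, at rat E15.5 both regions of the cortex have a substantial ventricular zone with readily detectable Pax6. The measurement counts positive nuclei, with DAPI to resolve them, and does not require equal brightness. Lateral cortex is also developmentally ahead of medial cortex, but that is part of the biology being compared.

The processing raises no conflict either. Paraformaldehyde fixation and cryosectioning suit both Pax6 immunostaining and click detection, which avoids the acid denaturation that could compromise the antigen or counterstain. Blind counting limits scoring bias, and using litters as replicates avoids treating siblings as independent. Six litters may miss a very subtle difference, but pairing the regions within embryos makes good use of that number.

Yes, go ahead and order the seven confirmed-pregnant rats for the experiment as you have described it.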